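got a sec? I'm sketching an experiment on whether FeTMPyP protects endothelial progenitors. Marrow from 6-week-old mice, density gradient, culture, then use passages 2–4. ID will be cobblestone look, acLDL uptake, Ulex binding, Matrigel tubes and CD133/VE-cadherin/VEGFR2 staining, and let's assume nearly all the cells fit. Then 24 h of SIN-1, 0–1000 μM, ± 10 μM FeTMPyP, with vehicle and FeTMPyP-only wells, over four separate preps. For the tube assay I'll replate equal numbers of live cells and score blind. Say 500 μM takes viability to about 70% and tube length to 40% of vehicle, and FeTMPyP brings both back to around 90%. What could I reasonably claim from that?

You could claim that 10 μM FeTMPyP largely protects cultured mouse marrow-derived endothelial progenitors from SIN-1-induced loss of viability and tube formation, provided the effect holds across your four preps. On those numbers, it prevents about two-thirds of the viability loss and five-sixths of the tube deficit.

The tube result adds something of its own. Because you replate equal numbers of live cells, the drop to 40% means the survivors are functionally impaired, and FeTMPyP preserves that function as well as keeping cells alive. Blind scoring and the FeTMPyP-only wells cover scoring bias and any boost from the compound itself.

I did wonder about monocytes, since they come through the gradient and can take up acLDL and bind lectin. But they tend to dwindle with passaging, and you're assuming that nearly all your cells also have cobblestone morphology, stain for VE-cadherin and the other markers, and form tubes. A few leftover monocytes couldn't plausibly account for a 30-point viability loss or a 60-point fall in tube length, so I'm comfortable attributing the response to your progenitor population.

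As for mechanism, SIN-1 releases nitric oxide and superoxide, which combine into peroxynitrite, and FeTMPyP catalyses its breakdown. I'd write it up as "FeTMPyP preserves endothelial progenitor viability and tube formation during SIN-1 exposure in vitro, consistent with reduced peroxynitrite-mediated injury."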